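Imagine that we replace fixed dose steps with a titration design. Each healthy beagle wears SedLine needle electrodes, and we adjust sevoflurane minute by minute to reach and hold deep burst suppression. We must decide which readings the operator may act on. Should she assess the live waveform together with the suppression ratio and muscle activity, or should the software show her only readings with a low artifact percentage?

Give her the three signals together. SedLine can flag a dog's heavily suppressed EEG as artifact while the muscles are quiet. Hide those readings, and you may hide the very moment she reaches the target, inviting her to turn the vaporizer higher. Nor does a low artifact value tell her the dog is light, because heavy suppression can go unflagged. Before each adjustment, have her look for flat intervals, a matching suppression ratio and low muscle activity. When those agree and the electrodes are sound, she should treat the suppression as real and dose accordingly.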